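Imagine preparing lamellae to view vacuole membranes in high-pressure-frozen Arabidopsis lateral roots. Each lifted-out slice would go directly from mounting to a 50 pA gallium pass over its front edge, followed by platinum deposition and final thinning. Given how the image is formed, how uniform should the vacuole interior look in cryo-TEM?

Transmission depends on thickness, so uneven milling prints streaks across even a uniform vacuole. Low-current polishing with the top bare leaves too much of this unevenness. Therefore, expect streaks, known as curtains.

An organometallic platinum cap, a 1 nA polish and then a face coat together give continuous coverage and minimal curtaining, and hence a more even image. Outcomes vary by laboratory, so test that sequence alongside slices polished at 1 nA before capping. Use either order if both are smooth, and cap first if that proves smoother.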